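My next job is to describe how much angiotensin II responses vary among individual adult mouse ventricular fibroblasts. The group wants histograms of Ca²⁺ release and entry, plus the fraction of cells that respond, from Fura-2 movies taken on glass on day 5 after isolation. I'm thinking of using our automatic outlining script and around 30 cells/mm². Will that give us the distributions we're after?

It would give me tidy outlines and an entry histogram piled up at zero. Grown that far apart, these fibroblasts are myofibroblast-like on day 5, with no measurable angiotensin II-evoked entry and smaller release than crowded cells. I could end up reporting measurement noise as biological variation. I need more than about 300 cells/mm² around every cell I analyze, and the outlining will have to accommodate that.

On isolation day, I'll put one heart's ventricular non-myocytes into a 25 cm² flask with medium 199, 10% fetal calf serum, 0.1 µM insulin and antibiotics. The medium gets replaced two hours later.

The step that matters most comes at 24 hours. I'll lift the cells with trypsin, wash them and adjust to 1,000 per µL. Each dry coverslip gets a single 10 µL bead of suspension, which sits in the humidified incubator for 1–2 hours before I add 1–2 mL of medium. The bead covers πd²/4, where d is its diameter. At 6 mm, that is about 28 mm², or roughly 350 cells/mm² if all 10,000 stick. At 8 mm I'd be down to about 200, so 6 mm is my limit.

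By day 4, a full 24 hours or more before imaging, I'll replace the serum with 0.01% bovine serum albumin. On day 5, the cells get 5 µM Fura-2 AM for 30 minutes at room temperature. Release is the response to 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA, and entry is the rise when I bring back 2 mM Ca²⁺.

Pooling a sparse edge with the center could inflate the very spread I'm measuring. I'll therefore use interior fields with similar nuclear counts, and wherever the script merges neighbors, I'll draw a small region inside each cell by hand.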